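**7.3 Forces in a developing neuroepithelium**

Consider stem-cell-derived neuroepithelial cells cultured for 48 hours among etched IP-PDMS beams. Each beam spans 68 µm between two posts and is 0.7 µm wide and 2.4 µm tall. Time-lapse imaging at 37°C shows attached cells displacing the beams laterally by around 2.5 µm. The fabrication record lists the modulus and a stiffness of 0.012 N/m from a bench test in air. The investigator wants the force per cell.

The essential requirement is a stiffness measured in liquid. Beams of this kind can become about six times more compliant on immersion, with little further change at 37°C or over two days of culture. The recorded value implies 30 nN, whereas the force is probably nearer 5 nN. Division by six is only a stopgap, because its generality beyond one design and process is unknown.

Theory errs in the opposite direction. Wet stiffness can exceed a finite-element prediction without prestress about threefold, and the formula 192EI/L³ about eightfold. Shrinkage may leave the beam taut, although this is unproven. Such models should neither supply the stiffness nor adjust it. In particular, large-deflection corrections for untensioned beams overstate the stiffening of a taut one.

The procedure has five steps.

1. Fabricate beams close to the substrate edge, and stand the substrate at 90° so that the AFM loads them across their width, as cells do.
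2. Select a calibrated tipless cantilever whose spring constant, k_c, lies within a factor of three of the anticipated wet stiffness, here 0.002 N/m.
3. With the sample submerged, acquire slow force curves on rigid substrate and at the beam's centre. Calculate S as the rigid slope over the beam slope. For cantilever tilt θ, k = k_c/[(S − 1)cos²θ].
4. Repeat in warm medium across the 48 hours. Push to the largest cellular deflection, since linearity above roughly 2 nN is otherwise an assumption. Use the measured curve if it is nonlinear.
5. Obtain deflection δ from living cultures, as fixation and drying can deform the beams. Apply F = kδ at the centre, allowing for greater stiffness towards the posts. A point load is an adequate approximation.

Accept only beams loaded by a single cell that recoil on its departure. Neural cells typically exert roughly 5–10 nN, so averages of several tens warrant another look at the calibration.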